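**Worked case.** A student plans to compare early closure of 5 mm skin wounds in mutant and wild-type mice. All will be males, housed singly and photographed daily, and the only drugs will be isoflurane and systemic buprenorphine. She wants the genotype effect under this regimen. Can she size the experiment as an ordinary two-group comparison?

Both groups share a treatment, and shared treatments can shrink a difference by impairing the controls. In wound work, bupivacaine injected at the site can slow early closure and hide a genotype gap without shifting the closure day. Reports conflict, so its users should check against saline, which means sizing four groups for an interaction.

That concern requires a local anaesthetic. Her drugs are an inhaled general anaesthetic and a systemic opioid, and her question is confined to that regimen.

Two groups therefore suffice. She should calculate each mouse's area under the closure curve for days 0–5, and set numbers from the pilot variance and the smallest difference worth detecting.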